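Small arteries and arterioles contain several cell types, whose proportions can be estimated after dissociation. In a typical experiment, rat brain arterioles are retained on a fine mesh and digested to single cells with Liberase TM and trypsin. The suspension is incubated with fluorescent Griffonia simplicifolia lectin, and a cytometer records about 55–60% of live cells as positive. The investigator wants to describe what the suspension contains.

**1. What would be wrong with reporting that most of the cells are endothelial?**

That claim borrows the lectin's meaning from mouse brain. With this rat preparation, the stained cells are probably vascular smooth muscle, while CD31-positive endothelium sits among the unstained cells. The real endothelial share may be half the reported figure or less.

**2. How should the two cell types be counted?**

Combine lectin-FITC with anti-CD31-PE and a differently labeled anti-CD11b to exclude myeloid cells. For smooth muscle, divide the lectin-positive, CD31-negative, CD11b-negative count by all live single cells and multiply by 100. Use CD31 to count endothelium.

**3. How far can this interpretation be trusted?**

It rests on little evidence and has not held in every laboratory, so call it presumptive until you have tested it. Look for distinct lectin and CD31 populations, since extensive double staining makes the lectin insufficient by itself. Then confirm that sorted lectin-positive cells are enriched for Acta2 and Myh11 and depleted of other lineage markers. Sections, capillary pericytes, other organs and other species each need their own testing.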